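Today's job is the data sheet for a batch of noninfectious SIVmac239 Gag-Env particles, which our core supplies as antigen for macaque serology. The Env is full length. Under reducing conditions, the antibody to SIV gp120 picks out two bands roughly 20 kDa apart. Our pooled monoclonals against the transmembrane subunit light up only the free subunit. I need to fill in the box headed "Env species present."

Writing "two gp120 glycoforms" would assume that our pool recognizes uncleaved Env, and nothing here shows that. With HIV-1, pooled anti-gp41 antibodies can miss a precursor running just above gp120 despite staining free gp41 brightly. The evidence is limited and may not carry over to SIV, so I will pencil in "probable precursor" and test it.

The most direct probe is an antibody to the membrane-proximal external region. HIV-1's 2F5 will not serve, since SIV lacks its epitope, so I need one matched to this strain. I will run Gag-only particles and a comparable load of known SIV precursor alongside. Even weak specific signal on the upper member of the doublet alone would support my assignment. If the precursor control stays blank, I have learned nothing.

I will also digest denatured, reduced antigen to completion with PNGase F and detect with anti-gp120. Glycoforms should merge, whereas precursor should leave a second, larger product. I will calculate the expected masses from our SIV construct. Preferential GNA lectin binding to the upper band would add support. If these agree, the sheet will list both cleaved and uncleaved Env.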